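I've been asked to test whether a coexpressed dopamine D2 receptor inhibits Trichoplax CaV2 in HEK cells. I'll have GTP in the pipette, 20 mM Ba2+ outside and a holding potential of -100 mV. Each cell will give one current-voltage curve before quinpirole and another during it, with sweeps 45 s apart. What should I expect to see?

My treated readings always follow my controls. In any before-and-after design, whatever the act of measuring does to the sample gets added to the treatment effect.

So I expect apparent inhibition whether or not the receptor couples. Trichoplax CaV2 loses Ba2+ current as pulses accumulate, by an unknown mechanism, and even 60 s rests at -100 mV don't prevent it. Both curves would be warped, and I'd blame the smaller second one on quinpirole.

What stops the loss is a 50 ms step to -200 mV leading directly into every test pulse. I'll program that for both curves, watch the leak, and require steady responses at +10 mV before adding agonist. I can't assume that the prepulse leaves receptor modulation untouched, so I'll report it with the result. Vehicle controls will get the same prepulse, and their two curves should overlap.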